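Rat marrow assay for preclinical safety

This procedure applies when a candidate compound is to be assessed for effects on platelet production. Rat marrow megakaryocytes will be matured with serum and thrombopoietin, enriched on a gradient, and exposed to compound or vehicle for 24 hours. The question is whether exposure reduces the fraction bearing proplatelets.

1. Pilot the assay medium first. Withdrawing serum increases proplatelet formation in some mouse cultures, but labs' findings vary, and rats need their own test.
2. Keep serum during maturation, since the change concerns mature cells.
3. Divide three independent enriched preparations between usual and serum-free medium, with equal density and thrombopoietin for a fair comparison.
4. Count proplatelet-bearing and total live megakaryocytes after 24 hours, because losing round cells inflates percentages.
5. Test compounds without serum if number and percentage both rise with acceptable viability. Otherwise, retain your usual medium.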